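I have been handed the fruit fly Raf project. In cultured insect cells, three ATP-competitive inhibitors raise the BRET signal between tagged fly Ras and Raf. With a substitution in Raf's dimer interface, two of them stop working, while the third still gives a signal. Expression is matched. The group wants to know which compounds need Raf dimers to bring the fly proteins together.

First I must measure how well each inhibitor binds the mutant. An interface substitution can loosen drug binding at a distance, so my two flat curves could just mean empty pockets. Human BRAF R509H costs type I inhibitors severalfold in affinity while sparing type II, but I cannot assume that pattern in flies.

I will purify both kinase domains, determine a fluorescent ATP-site tracer's Kd for each, and displace it with every compound. With protein well below the IC50, Ki = IC50 / (1 + [tracer]/Kd). Wherever mutant Ki rises, I will extend the cellular doses accordingly.

I also need Raf-Raf BRET over those doses, because the third compound may still pair the mutant. Then I can compare raw amplitudes and mutant-to-wild-type ratios for Ki and both cellular EC50s.

Weaker binding makes a lost signal confounded, and surviving dimers make a retained signal inconclusive. I will classify a compound only if it binds normally and the dimers are gone. The others go down as unresolved.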